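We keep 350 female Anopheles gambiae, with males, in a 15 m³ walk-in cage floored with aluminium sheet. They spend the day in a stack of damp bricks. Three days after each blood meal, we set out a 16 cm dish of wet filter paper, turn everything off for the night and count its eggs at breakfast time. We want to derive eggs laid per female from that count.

Dividing the dish count by 350 is likely to understate output, because in darkness these females often lay on reflective floors.

Let N females lay an average of m eggs, of which a fraction c reach the dish. The dish count is D = Nmc, so D/N equals m only when c is one. Yet the dish covers just 0.02 m², surrounded by metal that probably resembles water. With F eggs on the floor:

c = D/(D + F), and m = (D + F)/N.

To raise c, make the dish easy to find. Put it beside the bricks before dusk and keep a dim, cool lamp aimed at it until morning, with little spill onto the aluminium. Let the room lights cycle normally, and power the lamp independently of their timer.

To estimate F, clean marked floor patches beforehand, count their eggs next morning, and multiply by floor area over sampled area.

The lamp rests on experience in one facility, with no established brightness. Alternate lit and unlit collections, and keep the faintest setting that gives a high c.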